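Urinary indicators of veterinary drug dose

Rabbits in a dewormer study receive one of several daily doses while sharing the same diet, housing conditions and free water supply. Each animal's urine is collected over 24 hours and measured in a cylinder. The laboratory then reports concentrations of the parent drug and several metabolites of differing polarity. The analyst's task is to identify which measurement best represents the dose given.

Test each analyte before replacing concentration with amount excreted. Fit both concentration and concentration × volume against dose, bootstrap rabbits within dose groups, and keep concentration unless R² convincingly improves.

Automatic conversion can make most of a panel fit worse. Standardised husbandry and day-long sampling probably leave little dilution to remove, whereas spilled urine adds error. Even polar metabolites may gain just a few hundredths, or decline, since their scatter can stem largely from absorption, metabolism and assay recovery. These magnitudes rest on scant rat data, so the rabbits' own results must decide.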